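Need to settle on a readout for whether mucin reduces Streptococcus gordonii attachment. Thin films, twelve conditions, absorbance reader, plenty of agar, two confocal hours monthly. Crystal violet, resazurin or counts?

Use viable counts as your main readout. Thin films often sit near the detection limit of crystal violet, which also stains mucin. Resazurin is less sensitive by absorbance than by fluorescence, and mucin could alter metabolism without changing attachment.

I'd start with this protocol:

1. Run the twelve conditions in triplicate wells on three separate days, including a mucin-free control and sterile blanks. Precoat the wells if you are asking about a mucin surface, or add mucin with the cells if you are asking about the soluble form.
2. Add 0.5 mL of washed cells at about 10 million CFU/mL to 24-well plates. Allow one hour at 37°C in buffer or dilute medium, so growth contributes little.
3. Wash gently three times with PBS, without letting the wells dry.
4. Scrape into 1 mL of PBS, then vortex and briefly bath sonicate, with identical timing throughout. S. gordonii forms chains and mucin can aggregate it, so check dispersal under a microscope, since clumps can masquerade as reduced attachment.
5. Spot 10 µL drops of tenfold dilutions in triplicate on BHI agar. Incubate for 24 to 48 hours at 37°C in 5% CO2 or a candle jar, and count spots with about 3 to 30 colonies.
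6. Compare log CFU per well, treating each day as one replicate.

Pilot it with just the control and the highest mucin concentration. Stain the scraped wells and inspect them for remaining cells, and count suspensions incubated with and without mucin to check that killing or clumping doesn't explain a drop. Plate the mucin alone too, as commercial preparations aren't necessarily sterile.

Spend your confocal hours on the control and two or three key conditions, measuring surface coverage in randomly chosen fields. If clumps won't disperse, make coverage your main readout, using stained coverslips on an ordinary microscope. Crystal violet absorbance becomes worthwhile if you move to thicker, overnight biofilms. In that case, use sterile medium with buffer as the common blank and report mucin-only wells separately as a check on interference. Mucin added with the cells might retain less dye than it does in sterile wells, so subtracting those could create false inhibition.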